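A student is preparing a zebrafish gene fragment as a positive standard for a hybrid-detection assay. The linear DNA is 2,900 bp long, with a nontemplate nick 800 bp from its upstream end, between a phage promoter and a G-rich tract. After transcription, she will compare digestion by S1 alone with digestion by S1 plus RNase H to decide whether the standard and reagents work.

1. What would a hasty interpretation get wrong? It would blame extra cutting on faulty RNase H. Yet the loose nontemplate strand can fold, apparently into hairpins, so successful RNA removal exposes the template to S1.

2. How should she test this? She should add both enzymes together, at an S1 dose that barely cuts nicked, untranscribed DNA, alongside unnicked, untranscribed and single-enzyme controls.

3. Which products would indicate a gap? She should seek an 800 bp band and, for hybrids of 100 to 200 nucleotides, a 1,900 to 2,000 bp smear. A poorly folding flap may simply reanneal.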